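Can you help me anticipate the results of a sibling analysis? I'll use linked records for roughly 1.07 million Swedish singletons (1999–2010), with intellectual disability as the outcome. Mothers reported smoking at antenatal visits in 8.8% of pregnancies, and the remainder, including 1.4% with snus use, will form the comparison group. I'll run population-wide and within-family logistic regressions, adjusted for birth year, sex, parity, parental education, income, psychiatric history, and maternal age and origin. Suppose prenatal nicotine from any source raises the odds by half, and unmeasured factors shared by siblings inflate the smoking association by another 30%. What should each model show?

On your assumptions, the population-wide model should give an odds ratio of about 1.5 × 1.3 = 1.95. Comparing siblings removes the shared factors, leaving about 1.5.

Snus could pull both estimates down, because it puts nicotine-exposed children in the comparison group. However, they make up only about 1.5% of that group, and raising their odds by half lifts its overall odds by less than 1%. That turns 1.95 into roughly 1.94, and 1.5 into 1.49. Switching to snus may be more common among mothers who smoke in only some pregnancies, but even if a tenth of their non-smoking pregnancies involved snus, the sibling estimate would still be roughly 1.43.

The straightforward prediction therefore holds. Expect about 1.9 to 2.0 across the population and about 1.5 within families, with a wider confidence interval for the latter because its information comes mainly from sibships that differ in both smoking and diagnosis. The drop reflects the removal of familial confounding, and the remaining elevation is the nicotine effect.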